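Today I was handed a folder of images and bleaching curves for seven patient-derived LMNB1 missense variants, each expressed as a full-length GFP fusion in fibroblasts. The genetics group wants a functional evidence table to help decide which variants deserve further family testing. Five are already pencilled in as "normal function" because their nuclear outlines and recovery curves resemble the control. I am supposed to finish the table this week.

A quick sign-off would count one possible blind spot as two reassuring findings, and might end follow-up on a damaging variant. Lamin B1 carries a farnesyl group, and a variant that assembles badly could still cling to the envelope and barely move.

What I need is a nonfarnesylatable partner for all seven variants and the control, made by swapping the CaaX cysteine for serine. I will run both sets in the same fibroblasts at comparable expression, score localization on days one and two, and compare recovery compartment by compartment. Each variant gets the control with its own tail, since the swap alone weakens the outline. If a variant departs from control only after the swap, I will suspect compensation and check the purified protein's assembly. That would not by itself prove that it causes disease.

I am extrapolating from sparse fly evidence, so I cannot call these five defective either. This week their entries will read, "No difference detected when farnesylated; anchoring could hide a defect." I will advise keeping them under investigation.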